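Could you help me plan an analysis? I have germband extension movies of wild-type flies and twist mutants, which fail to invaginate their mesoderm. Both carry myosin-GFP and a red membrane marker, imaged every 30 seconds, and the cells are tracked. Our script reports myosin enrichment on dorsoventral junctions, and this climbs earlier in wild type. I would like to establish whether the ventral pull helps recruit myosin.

That earlier climb could arise because the furrow swings myosin-rich junctions towards the dorsoventral axis. Your score rewards alignment as well as recruitment, so separate the two.

Set time zero at extension onset, checking it against the first lateral ectoderm divisions. Confirm that reporter dosage and imaging match, and plot cell and junction orientations for both genotypes.

In every cell and frame, fit mean junction intensity to m + a·cos2θ + b·sin2θ, measuring θ from the anteroposterior axis. The crucial step is to take A = √(a² + b²) within each cell. If you pool the coefficients first, differently oriented cells cancel.

Make A and dA/dt your main comparisons, with confidence intervals across embryos. Shuffle intensities within cells to find each genotype's noise floor, and compare mean junctional density too.

Then plot misalignment, |δ| = |½·atan2(−b, −a)|, and the projection, A·cos2δ. If the mutants lag only after projection, that points to alignment, although a small recruitment effect remains possible. Labs disagree about mechanical recruitment, so also check whether your stretching junctions gain density faster than unstretched ones at the same stage.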